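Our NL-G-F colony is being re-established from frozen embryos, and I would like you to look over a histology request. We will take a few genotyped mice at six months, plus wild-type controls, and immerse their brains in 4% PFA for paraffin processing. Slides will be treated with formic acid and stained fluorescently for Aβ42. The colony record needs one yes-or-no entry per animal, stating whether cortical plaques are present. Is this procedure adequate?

Yes, your procedure is adequate. Fixative choice matters in this line when someone interprets plaque edges or the spread of Aβ38, because PFA gives a diffuse halo where Bouin's or Davidson's gives compact deposits. That kind of work calls for comparing differently fixed hemispheres from the same mice.

Your record asks only whether plaques are there, and Aβ42 marks them with either fixation. Whatever causes the halo, it cannot change that entry, so a second fixative would add nothing.

Perfuse with saline, immerse in PFA for a day, embed, and cut 6 µm sections. Dewax them and apply 98% formic acid for four minutes. Keep that retrieval step, because citrate autoclaving leaves Aβ42 faint in PFA-fixed tissue from these mice. Stain the knock-in and wild-type slides together and view them at the same settings. Enter a yes wherever the cortex has clear Aβ42 deposits that the controls lack.

Submit the request with PFA as written.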